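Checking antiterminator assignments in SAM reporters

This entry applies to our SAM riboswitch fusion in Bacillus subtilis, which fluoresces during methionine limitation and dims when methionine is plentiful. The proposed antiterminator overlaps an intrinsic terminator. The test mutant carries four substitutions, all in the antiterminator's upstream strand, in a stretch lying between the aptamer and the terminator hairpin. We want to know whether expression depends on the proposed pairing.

1. Confirm the substitutions by sequencing. Their location decides the design. Flipping several pairs within a terminator can make it leak despite full complementarity, and such mutants need stepwise series with aptamer-free controls. Here the hairpin and U-tract retain their native sequence, so the ordinary comparison with wild type is appropriate.

2. Grow replicate cultures of mutant and wild type with limiting and plentiful methionine. The wild type confirms that these conditions operate the switch.

3. Include cells without a reporter in both media, because background can vary with growth conditions.

4. Read fluorescence at comparable growth stages, divide by optical density, and subtract the corresponding value for reporter-free cells. This keeps poor growth from looking like repression.

5. Compare the strains in each medium. A mutant that remains dim during limitation, while wild type brightens, supports a requirement for the proposed antiterminator. Normal induction means that these substitutions were insufficient or that the pairing assignment needs revisiting.

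6. Report both expression levels with their variation, since a fold change alone cannot distinguish a switch stuck on from one stuck off.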